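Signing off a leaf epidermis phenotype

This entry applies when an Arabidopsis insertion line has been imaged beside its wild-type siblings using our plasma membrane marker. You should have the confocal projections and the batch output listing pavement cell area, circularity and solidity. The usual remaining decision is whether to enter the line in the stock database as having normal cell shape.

Software measures only cells it segments, and large, highly lobed cells can drop out, making extra lobing look normal.

1. Inspect outlines over the projections, because losses with our marker cannot be assumed negligible.
2. Working blind, trace all complete, sharp cells touching each field's diagonal, so that selection is independent of the software.
3. Compare genotypes by both methods, with plants as replicates. Prefer the tracings if estimates conflict or losses depend on shape, since additional automated cells carry the same bias.
4. Enter "normal" only if the traced confidence interval excludes a meaningful change, because a wide interval settles nothing.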